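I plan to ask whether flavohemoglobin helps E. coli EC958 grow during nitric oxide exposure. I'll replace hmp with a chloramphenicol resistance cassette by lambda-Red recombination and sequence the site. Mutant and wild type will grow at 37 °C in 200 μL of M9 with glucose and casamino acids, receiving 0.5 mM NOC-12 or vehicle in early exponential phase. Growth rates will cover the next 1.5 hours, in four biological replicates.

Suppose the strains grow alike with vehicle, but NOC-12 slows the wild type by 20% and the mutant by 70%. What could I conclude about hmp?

If I ended up wrongly crediting hmp, what could have slipped past a correct sequence and normal vehicle growth? The likeliest candidate is a second mutation acquired during recombineering, or an effect of the cassette on a neighbouring gene. Either would have to be silent in ordinary growth yet cause strong sensitivity to NOC-12. That seems unlikely, since hmp is transcribed on its own and loss of an NO-consuming enzyme already predicts this phenotype.

I also wonder about exposure. NOC-12 releases NO over hours, so my 1.5-hour window falls within active release. The spent donor could contribute, but the small amounts of nitrite and amine should do little in buffered M9, and would have to harm the mutant selectively to explain a 20% versus 70% slowing. Oxygen limitation would weaken Hmp's dioxygenase activity and tend to shrink that gap, and should be modest at early exponential density.

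I would conclude that hmp helps EC958 maintain growth during NO exposure under these conditions, while being dispensable for unstressed growth. The mutant keeps 30% of its growth rate against 80% for wild type, consistent with Hmp detoxifying NO. Complementation would formally confirm the assignment, and I would expect it to restore tolerance.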